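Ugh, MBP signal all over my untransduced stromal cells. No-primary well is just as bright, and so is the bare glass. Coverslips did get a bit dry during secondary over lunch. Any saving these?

Possibly, but probably not well enough to quantify. Signal on bare glass and in the no-primary well means the secondary has almost certainly dried on, so this isn't evidence of MBP in your stromal cells.

It's worth one long wash. If they're mounted, soak them off in PBS, then wash three times for 15 minutes in PBS with 0.1% Tween or Triton, rocking, and leave them overnight at 4°C in the dark. Skip the detergent if you also need O4. Reimage the no-primary control at the same settings. If it's dark and a positive control still stains, they're usable for a qualitative look. If it's still bright, stain spare coverslips instead. Restaining in another colour is a last resort, as it only works well with a different host's MBP antibody.

Next time, use a closed box with wet tissue and lay the coverslips face down on 50 µL drops on Parafilm, or keep them submerged in their wells. Block with 5% serum from the secondary's host, spin the secondary for five minutes to remove aggregates, and use it at about 1:500 to 1:1,000 for an hour.

If the glass still glows without any drying, try a more dilute or fresh secondary on a coated, cell-free coverslip. And when lunch intervenes, leave them in a PBS wash, where they'll happily wait.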